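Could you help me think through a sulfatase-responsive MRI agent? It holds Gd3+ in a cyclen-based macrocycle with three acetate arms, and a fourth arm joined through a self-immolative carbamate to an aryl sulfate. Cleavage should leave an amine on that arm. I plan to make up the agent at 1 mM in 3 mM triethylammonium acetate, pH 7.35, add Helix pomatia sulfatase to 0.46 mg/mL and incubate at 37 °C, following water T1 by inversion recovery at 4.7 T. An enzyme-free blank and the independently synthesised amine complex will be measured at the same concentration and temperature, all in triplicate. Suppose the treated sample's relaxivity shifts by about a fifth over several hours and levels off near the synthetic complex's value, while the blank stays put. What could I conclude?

The telling detail is that the relaxivity levels off near the value for your independently made amine complex. Released gadolinium could also change T1, but that would require the metal to leave a cyclen triacetate cage within hours. These complexes are kinetically inert under such mild conditions, and appreciable loss on that timescale needs much stronger acid than this reaction can generate. The enzyme cleaves a remote sulfate ester, leaving the ring and all three acetates intact. Free Gd3+ also has roughly twice the relaxivity of such a chelate, or more, so a partial release would have to stop coincidentally at your product's value. Metal loss is not a credible explanation here.

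You could conclude that the sulfatase preparation converts the agent to the expected amine complex, giving a relaxivity change of about 20% at 4.7 T and 37 °C. The steady blank shows that the change requires the enzyme, and the plateau is consistent with largely complete conversion over several hours. Report the triplicate relaxivities for all three samples alongside the time course.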